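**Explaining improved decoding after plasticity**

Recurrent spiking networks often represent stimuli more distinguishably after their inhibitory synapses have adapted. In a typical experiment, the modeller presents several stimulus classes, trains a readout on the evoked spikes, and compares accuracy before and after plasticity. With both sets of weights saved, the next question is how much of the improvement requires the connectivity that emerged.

A quick analysis shuffles the weights, sees decoding collapse and credits the entire gain to connectivity. Yet shuffling can itself disrupt activity by separating strong inhibition from the neurons that need it.

Instead, draw a never-trained network from the starting weight distribution and scale its inhibition until the ratio of inhibitory to excitatory charge per spike equals the trained value. Keep it frozen, verify similar dynamics under identical inputs, and train a new readout. This control can recover almost the whole gain. Only the trained network's remaining held-out advantage supports learned structure, and harder tasks may enlarge it.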